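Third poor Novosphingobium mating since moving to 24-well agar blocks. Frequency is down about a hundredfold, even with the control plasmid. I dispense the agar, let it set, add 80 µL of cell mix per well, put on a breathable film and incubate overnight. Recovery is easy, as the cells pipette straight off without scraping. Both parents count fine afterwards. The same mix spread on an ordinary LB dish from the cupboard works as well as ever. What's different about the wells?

The wells are almost certainly staying wet, which is why the cells pipette straight off. You're putting 80 µL on about 2 cm² or less of fresh agar, so the parents float instead of packing together to mate. Your older dish soaks the liquid up.

1. Dry the blocks unsealed and inverted at 37 °C, since brief surface drying may not be enough. Try one to two days, stopping sooner if the agar starts pulling away.
2. Concentrate the same number of cells into 5 to 10 µL per well.
3. Let the spots dry completely before adding the film.
4. Recover by soaking in 200 µL of medium for a few minutes, then pipetting.

Compare 10 and 80 µL in dried and fresh wells, using the control plasmid with your dish alongside. If dry wells still lag, suspect aeration and swap the film for a loose lid.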